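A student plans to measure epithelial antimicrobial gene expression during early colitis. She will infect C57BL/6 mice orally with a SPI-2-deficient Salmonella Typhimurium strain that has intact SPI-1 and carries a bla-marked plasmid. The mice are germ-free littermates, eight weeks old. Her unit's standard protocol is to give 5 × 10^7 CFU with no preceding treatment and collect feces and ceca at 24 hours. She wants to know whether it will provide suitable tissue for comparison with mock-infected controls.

**1. When does a SPI-2 mutant colonize well but cause little early colitis?**

This can happen in specific-pathogen-free mice pretreated with streptomycin. Antibiotics thin the resident microbiota, and different drugs leave different communities behind. After streptomycin, the gut may be full of Salmonella yet barely inflamed at 24 hours, despite intact SPI-1. In such mice, provided the strain is already ampicillin-resistant, one oral gavage of 20 mg ampicillin a day before infection produces early inflammation more reliably.

**2. Does that concern require a change to her protocol?**

It does not, because her mice are germ-free. The difference between the drugs depends on the resident microbiota and disappears without one. There are also no competing bacteria to clear, so Salmonella colonizes without antibiotic help. The resistance marker would permit ampicillin, but gives her no reason to use it. She should follow the standard protocol.

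**3. How should she carry out and interpret the experiment?**

First, she confirms germ-free status through the unit's routine sterility checks and randomly assigns littermates to separately housed infected and mock groups.

Second, she collects feces just before inoculation to establish that lipocalin-2 is low or undetectable.

Third, using aseptic handling, she gives 5 × 10^7 CFU orally to the infected group and an equal volume of sterile vehicle to the controls. She plates the inoculum to verify the dose.

Fourth, at 24 hours, she plates feces and measures lipocalin-2 again. She looks for dense colonization, around 10^9 CFU/g or more, and lipocalin-2 well above 200 ng/g in infected animals.

Fifth, she euthanizes the mice, preserves the same region of each cecum for RNA, and fixes adjacent tissue for blinded histology.

Finally, with inflammation confirmed, she compares normalized gene expression between the groups, treating each mouse as one biological replicate and reporting that the findings describe germ-free hosts.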